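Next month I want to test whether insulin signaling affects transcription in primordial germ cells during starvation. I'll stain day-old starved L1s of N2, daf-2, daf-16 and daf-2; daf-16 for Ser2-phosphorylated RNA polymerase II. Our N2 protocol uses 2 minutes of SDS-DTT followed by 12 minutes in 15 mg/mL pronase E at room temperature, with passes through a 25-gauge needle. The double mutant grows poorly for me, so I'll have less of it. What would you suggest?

Treat 12 minutes as an N2 value until you have piloted the mutants. Digestion times seem to span about 7 to 30 minutes among strains, though that is experience rather than careful measurement. An underdigested mutant could look transcriptionally quiet.

Match every pellet to your scarcest strain, staying at or below 40 µL, since larger pellets are suspected of going faster. Digest age-matched duplicates on two days with identical reagents and shearing, blind to genotype. Sample 1–2 µL every few minutes from minute 5. At the first rise in fragments and single cells, quench with 900 µL of L15-FBS per 100 µL of pronase. Then verify that a control antibody stains internal cells throughout the panel.

Will this guarantee four usable strains? It won't. The endpoint does yield stainable larvae, but one strain is known to have resisted roughly half an hour, and nobody has established that watching outperforms the clock.

Let the pilot decide. Matching times justify a single spot-checked digestion time, while differing or scattered times mean monitoring each tube.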